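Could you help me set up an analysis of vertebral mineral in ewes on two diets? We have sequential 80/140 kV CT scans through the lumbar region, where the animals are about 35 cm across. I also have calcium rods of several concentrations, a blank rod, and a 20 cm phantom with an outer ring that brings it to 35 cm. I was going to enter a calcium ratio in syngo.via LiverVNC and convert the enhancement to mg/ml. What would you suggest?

Switch off the iodine beam-hardening correction, and measure your ratio with the ring fitted. You need both changes. The software assumes that your entry describes iodine in a head and rescales it for the ewe's trunk. Calcium varies less with size than iodine does, so the rescaling overshoots. Expect mineral to stay bright on virtual non-contrast images and concentrations to come out about a fifth short. Using the large phantom's ratio with the correction still active is worse, because size then counts twice.

Plot the rods' 80 kV HU against their 140 kV HU and enter the slope. Repeat without the ring to learn which way your machine trends. The ratio can increase with diameter in sequential scans yet decrease with a split filter, where output can saturate high or low, and the evidence comes from only one scanner.

Pick basis materials that match the background, then build your enhancement-to-concentration line at 35 cm with those settings. Finally, confirm that the subtracted rods match the blank. If richer rods are progressively brighter, lower the ratio, and if they are darker, raise it.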